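Smooth terminals on fixed fruit fly clock neurons might persuade you that the living terminals are smooth too. They actually bristle with thin protrusions, which vanish on fixation, probably because slender membranes are poorly stabilised. The larger branches survive.

Similarly, X-ray scattering from muscle embedded in Technovit 9100 resin shows a contracted filament lattice, while collagen's signal disappears for unknown reasons. In both cases, one component's fate is a poor guide to its neighbour's.

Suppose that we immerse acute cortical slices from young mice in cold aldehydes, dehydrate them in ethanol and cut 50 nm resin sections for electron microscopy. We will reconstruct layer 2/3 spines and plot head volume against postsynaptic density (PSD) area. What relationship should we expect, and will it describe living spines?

Again, unlike materials share one treatment.

| Specimen | Reassuring feature | Altered feature |
|---|---|---|
| Fly terminal | Branches intact | Protrusions lost |
| Muscle | Lattice detectable | Spacing reduced |
| Spine | PSD size retained | Head possibly shrunken |

Expect a convincing correlation, but with heads possibly little more than half their near-native volume at each PSD size. Unlike lost protrusions, they remain measurable and can be rescaled.

**What to learn:** Heads can shrink while PSDs do not, so calibrate each separately. Start from ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. Findings vary between laboratories, so check against high-pressure-frozen slices from the same mice, measuring about 300 random profiles per preparation.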